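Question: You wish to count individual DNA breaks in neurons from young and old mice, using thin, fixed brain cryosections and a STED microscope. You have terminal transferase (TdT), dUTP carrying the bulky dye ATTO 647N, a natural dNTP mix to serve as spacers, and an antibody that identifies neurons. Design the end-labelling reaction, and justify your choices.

Model answer: Two ingredients will draw on the same catalyst, and only one can be seen. When capacity is shared, supplying more of one user leaves less for the other, and the weaker user suffers most. Metabolic engineers meet this when several enzymes anchored on yeast fat droplets make less product than the best one alone, probably because the surface is limited.

Here the limited capacity is the number of additions that TdT makes at each end. Generous spacers could fill them all, hiding that break and making the neurons seem less damaged than they are.

With AF568-dUTP in cultured cells, the usual hour with excess dNTPs does lose signals, probably because natural nucleotides go on much faster and some tails stay dark. For another dye in tissue, this is a suspicion to test. I would begin with the conditions used for those cells: 50 µM dye-dUTP, 10 µM total dNTPs, and 12 hours at 37 °C in a dark, moist chamber. On adjacent sections from one irradiated specimen, I would fix the dye concentration and vary dNTPs and time separately. Competition should show as counts falling when dNTPs rise. For both ages, I would use conditions where background-subtracted counts level off and sections without TdT stay dim.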